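The size of any pool is set by its drain as well as its supply. In yeast, freshly deposited histones bear an acetyl tag, but the tag may show no increase at a repaired DNA break where deposition is under way. Sirtuin enzymes probably remove it almost at once, and inhibiting them exposes a transient rise.

A blocked drain gives the opposite error. The bacterial protein ParB closes to load onto DNA, but its closed form is normally scarce, probably because nucleotide hydrolysis soon reopens it. Mutants unable to hydrolyse accumulate closed protein, even away from DNA, and so look like superior loaders.

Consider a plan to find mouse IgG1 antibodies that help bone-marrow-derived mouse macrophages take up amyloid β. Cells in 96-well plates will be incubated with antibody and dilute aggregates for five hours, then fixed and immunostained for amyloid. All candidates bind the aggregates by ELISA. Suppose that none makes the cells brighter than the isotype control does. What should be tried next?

Cellular amyloid is a pool, supplied by engulfment and drained by lysosomes. An effective antibody might leave as little evidence as the short-lived histone tag. Screening more antibodies until one brightened the cells could then select the equivalent of the jammed ParB mutant.

There is a close precedent in primary microglia exposed to low-dose tau. Fc-competent IgG1 can lower staining to about 0.3–0.7 of control, whereas loss of Fcγ receptor binding roughly doubles it, probably because incoming complexes are poorly degraded. Other cells and isotypes can behave differently, so the direction in macrophages must be tested.

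Keep the candidates, and repeat with and without anti-CD16/CD32, added 1.5 hours early at up to 3 µg/ml. Receptor-driven clearance should appear as lowering that blockade reverses. Also titrate bafilomycin from one hour beforehand, with and without antibody. Rescue would implicate lysosomes, but would neither measure uptake cleanly nor separate antibody-driven from basal degradation. If both checks agree, rank the antibodies by how far they reduce staining below isotype.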